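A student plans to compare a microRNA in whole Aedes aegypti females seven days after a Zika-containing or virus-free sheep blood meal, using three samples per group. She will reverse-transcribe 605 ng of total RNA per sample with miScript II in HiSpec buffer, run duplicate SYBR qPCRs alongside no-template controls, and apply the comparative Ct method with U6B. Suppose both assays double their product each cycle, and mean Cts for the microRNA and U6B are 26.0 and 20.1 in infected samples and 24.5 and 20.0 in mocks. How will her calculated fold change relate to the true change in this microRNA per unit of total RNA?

The microRNA and U6B both begin in the same whole-body homogenate. By day seven the sheep blood has been digested, so residual mammalian RNA should be negligible. Both RNAs must then survive extraction, which requires a method that retains small RNAs. A constant fractional loss of either cancels between groups.

Next, 605 ng of total RNA is polyadenylated and reverse-transcribed. HiSpec buffer favours mature microRNAs but also supports the small reference RNAs used with this kit, including U6B. Some insect small RNAs carry a 3′-terminal 2′-O-methyl group, which hinders tailing and would leave part of the pool uncopied. That matters only if infection shifts the methylated fraction substantially. Explaining this result would take a nearly threefold drop in the fraction copied, which nothing here suggests. The resulting cDNA then doubles each cycle in both assays, so Ct differences translate directly into ratios.

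The last step divides by U6B, and any effect of infection on that reference would pass straight into the answer. U6B would have to rise about 2.6-fold to create the whole apparent decrease, which would bring its Ct forward by about 1.4 cycles. Because equal RNA masses went in, its Cts test this directly. They differ by only 0.1 cycle, or about 7%, which is within ordinary technical variation. A large real change could hide only if a loading or reverse-transcription difference happened to offset it almost exactly.

The ΔCt is 5.9 in infected samples and 4.5 in mocks, giving a ΔΔCt of 1.4 and a fold change of 0.38. The microRNA Cts alone differ by 1.5 cycles, giving 0.35 per unit of total RNA. Her calculated value will therefore closely match the true change, a decrease of about 2.6- to 2.8-fold.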